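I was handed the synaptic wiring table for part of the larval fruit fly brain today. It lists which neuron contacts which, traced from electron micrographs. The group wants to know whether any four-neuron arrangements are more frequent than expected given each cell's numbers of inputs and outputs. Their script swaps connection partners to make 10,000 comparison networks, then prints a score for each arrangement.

Each swapped network descends from the previous one, so those 10,000 might cover very little ground, and a second attempt could give quite different significance. I'll launch four seeds, keep all the counts, and compare histograms, means, standard deviations and conclusions. Any mismatch means more swaps before and between samples. If that fails, my answer is "unresolved."

I also need to see what gets scored. Dividing by all connected four-neuron subgraphs gives concentration, which can point the opposite way from count because swapping changes that total. I'll commit to count now and show both.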